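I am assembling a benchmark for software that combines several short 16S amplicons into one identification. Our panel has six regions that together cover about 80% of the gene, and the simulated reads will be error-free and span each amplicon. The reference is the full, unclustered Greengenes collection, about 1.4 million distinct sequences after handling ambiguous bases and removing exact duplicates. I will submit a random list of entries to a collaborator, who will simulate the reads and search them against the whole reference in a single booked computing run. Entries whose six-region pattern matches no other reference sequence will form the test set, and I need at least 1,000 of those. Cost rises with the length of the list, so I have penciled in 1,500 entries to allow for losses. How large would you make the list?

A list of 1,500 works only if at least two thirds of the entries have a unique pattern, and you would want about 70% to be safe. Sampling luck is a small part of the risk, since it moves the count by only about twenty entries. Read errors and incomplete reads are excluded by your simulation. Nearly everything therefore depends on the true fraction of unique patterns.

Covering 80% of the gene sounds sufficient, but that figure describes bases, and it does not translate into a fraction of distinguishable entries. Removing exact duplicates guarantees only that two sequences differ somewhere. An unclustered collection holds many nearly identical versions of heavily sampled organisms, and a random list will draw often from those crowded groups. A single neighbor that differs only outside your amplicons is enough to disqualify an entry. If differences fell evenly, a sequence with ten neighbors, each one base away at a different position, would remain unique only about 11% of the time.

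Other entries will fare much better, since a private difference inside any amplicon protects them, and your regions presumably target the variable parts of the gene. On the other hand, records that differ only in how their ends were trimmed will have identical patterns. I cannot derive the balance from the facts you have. The working figure comes from limited experimental evidence on unclustered Greengenes, where six regions with this much coverage leave only about 40% of entries unique. Combining regions shrinks the groups of indistinguishable sequences a great deal, but most entries still keep at least one twin. At that rate, your 1,500 would return about 600 test entries, and your booking would be spent. Even 2,500 would reach the target only about half the time.

That percentage belongs to one kind of panel, and your primers or your handling of ambiguous bases could move it by several points. I would therefore plan on a list of 3,000, which should give about 1,200 unique entries and still clears 1,000 comfortably if the yield is only 36%.

Before submitting it, extract the six regions from every reference using your collaborator's primer-matching rules, join them and count the patterns that occur once. This needs no simulated reads and is a modest job on an ordinary computer. If the fraction comes out below 36%, lengthen the list to 1,100 divided by that fraction, and otherwise send the 3,000.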